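Anyone used to thin, warm tissue slices would expect a channel blocker to act within twenty minutes. I read that in thick, cool spinal slices ZD7288 can need well over an hour, with slow access to deep cells probably contributing. Checked on the familiar schedule, sensitive neurons appear unaffected.

Reproductive biologists face something similar. Some mice with deficient uterine glands and weak progesterone responses ignore an implantation signal on day four, yet respond on day five, once the uterus is primed. The mechanisms differ, but both borrowed schedules turn lateness into apparent inability.

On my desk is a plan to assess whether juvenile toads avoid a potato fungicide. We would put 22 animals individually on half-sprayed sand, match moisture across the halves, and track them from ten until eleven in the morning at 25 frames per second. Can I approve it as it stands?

We too would be closing the books before a slow response could register. Our hour matches the short drug exposure or the premature dose, and an unsettled toad matches the tissue that has yet to respond. I would risk reporting indifference to a fungicide that they avoid.

I cannot approve it yet. An hour can yield about 50% occupancy even when day-long avoidance is strong, and its confidence limits apply to that hour alone. I have no marker of readiness like those for the uterus, and the shortest adequate test is unknown. I will therefore trade frame rate for duration, taking one image every 15 minutes for 24 hours, with infrared after dark, and extending the recording if cumulative occupancy keeps changing.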